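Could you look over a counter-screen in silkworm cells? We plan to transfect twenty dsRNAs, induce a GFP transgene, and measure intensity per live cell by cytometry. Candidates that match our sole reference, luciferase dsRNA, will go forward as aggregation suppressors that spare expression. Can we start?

Unequal cell growth is the usual objection, but measuring individual live cells takes care of differences in number. My concern is that your zero point comes from a processed sample. If processing mimics the effect being sought, the comparison understates it. Geochemists who subtract fresh crushed rock's extractable material from that of weathered rock can underestimate weathering products, probably because crushing itself makes material extractable.

Should your luciferase dsRNA dim GFP, candidates that merely reduce protein production would advance as real suppressors.

In fly cells, a non-targeting dsRNA can lower reporter expression, possibly through one off-target match. In silkworm cells that is only a suspicion, but test it before equating a match with no effect. Add untreated wells and an unrelated control dsRNA to each plate, induce them identically, and compare across independent experiments. If all three agree well within your tolerance, proceed. If luciferase alone falls short, replace it.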